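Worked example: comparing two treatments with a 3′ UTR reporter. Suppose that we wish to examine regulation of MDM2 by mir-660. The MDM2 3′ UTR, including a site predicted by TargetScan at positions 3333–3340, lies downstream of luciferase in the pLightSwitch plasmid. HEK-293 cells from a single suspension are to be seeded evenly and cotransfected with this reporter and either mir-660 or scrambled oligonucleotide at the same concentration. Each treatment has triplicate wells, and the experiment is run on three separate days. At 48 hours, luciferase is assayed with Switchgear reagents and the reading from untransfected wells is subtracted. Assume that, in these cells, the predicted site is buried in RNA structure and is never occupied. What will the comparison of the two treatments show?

An unoccupied site cannot repress the reporter, so any difference between treatments must arise by another route. Both sets of wells share the cell suspension, plasmid, oligonucleotide dose and assay reagents. The general burden of transfection should therefore cancel, and subtracting the untransfected reading removes the same small background from each. What remains different is the oligonucleotide sequence.

One possibility is that mir-660 recognises another part of the transcript, such as the luciferase coding region, vector-derived sequence or an unpredicted site in the UTR. The scrambled control would not cancel this. However, a given seven-base seed match occurs by chance roughly once in 16,000 bases, so a few kilobases offer only a modest chance of one. Most chance matches, especially in coding sequence, repress weakly or not at all. Nothing given suggests a second site strong enough to produce a convincing fall.

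Another possibility is that mir-660 changes cell number or general expression, which would pass directly into the result because there is no second luciferase for normalisation. To mimic typical repression, it would have to lower output by roughly a quarter or more within 48 hours, relative to an equal dose of scrambled RNA. Some mimics do this, but there is no particular reason to expect it here. Even an effect through endogenous MDM2 and p53 would be blunted, since adenoviral E1B proteins restrain p53 responses in HEK-293 cells.

The two treatments should therefore give about the same luminescence, with a mir-660 to scrambled ratio near 1 and ordinary scatter between days. This would correctly indicate no detectable regulation of the reporter in these cells, although it would not exclude use of the site in cells where the RNA folds differently.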